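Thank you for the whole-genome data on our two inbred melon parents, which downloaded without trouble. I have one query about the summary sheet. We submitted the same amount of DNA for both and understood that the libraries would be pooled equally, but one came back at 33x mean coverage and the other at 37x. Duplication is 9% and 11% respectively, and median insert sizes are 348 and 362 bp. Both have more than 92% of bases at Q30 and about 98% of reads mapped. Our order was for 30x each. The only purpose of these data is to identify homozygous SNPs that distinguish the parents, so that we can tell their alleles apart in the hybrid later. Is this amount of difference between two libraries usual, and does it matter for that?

Yes, that difference is entirely usual, and it won't matter for identifying your SNPs. Libraries pooled in nominally equal amounts commonly differ by 10 to 20% in yield because of small variations in quantification, pipetting and clustering. Your duplication rates and insert sizes are also normal and closely matched, and both parents exceed the 30x ordered. Even if those coverage figures include duplicates, you have about 30x and 33x left, which is ample for homozygous calls.

You can use all the reads without downsampling. Mark duplicates, call both parents together with GATK or bcftools, and keep biallelic SNPs where they are homozygous for different alleles. Reasonable starting filters are a depth between 10 and about twice each parent's mean, genotype quality of at least 30, and mapping quality of at least 40. Drop sites where either parent looks heterozygous, as these usually reflect collapsed repeats or residual heterozygosity.

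When you come to count alleles in the hybrid, mask those SNPs in the reference or use WASP filtering, so that reads from the parent closer to the reference aren't favoured.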